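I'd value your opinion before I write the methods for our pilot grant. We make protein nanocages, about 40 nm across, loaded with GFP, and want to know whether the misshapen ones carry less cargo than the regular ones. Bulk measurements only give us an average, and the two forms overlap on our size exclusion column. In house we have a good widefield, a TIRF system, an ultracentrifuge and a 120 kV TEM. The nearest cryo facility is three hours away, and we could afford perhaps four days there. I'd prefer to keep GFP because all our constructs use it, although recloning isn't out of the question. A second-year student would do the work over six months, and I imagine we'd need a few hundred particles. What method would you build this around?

I'd build it around room-temperature correlative fluorescence and negative-stain TEM on finder grids. That gives you cargo and shape for each particle, keeps GFP, and makes a few hundred matches realistic in house.

Adsorb cages sparsely, about 2 µm apart, on glow-discharged Formvar/carbon with 100 nm fluorescent beads for registration. Wash, then measure GFP in buffer by widefield, using a spacer to protect the film. Recover the grid, stain with 2% uranyl acetate and image the same squares. Widefield is preferable because TIRF intensity depends strongly on the gap between film and glass. Exclude spots containing multiple cages, score shape blind to brightness, include dark cages, and use three independent preparations.

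The main risks are quenching by carbon and distortion during drying. Make the first two months a feasibility milestone covering single-cage detection, retention through staining, and comparison of brightness with cages on glass. Check that patterns of neighbouring cages match in both images, since loosely attached ones may shift as the grid dries and beads can't correct for that. Using the Formvar face should reduce quenching.

Spend two cryo days checking that the misshapen forms occur at similar frequency in ice, and reserve the others for repeats. Four days is too tight to depend on cryo-correlative imaging.

As a fallback, try enriching the forms on a sucrose gradient, then compare GFP per cage protein with shape counts across fractions. I'd only reclone to a HaloTag or SNAP-tag if GFP proves too dim.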